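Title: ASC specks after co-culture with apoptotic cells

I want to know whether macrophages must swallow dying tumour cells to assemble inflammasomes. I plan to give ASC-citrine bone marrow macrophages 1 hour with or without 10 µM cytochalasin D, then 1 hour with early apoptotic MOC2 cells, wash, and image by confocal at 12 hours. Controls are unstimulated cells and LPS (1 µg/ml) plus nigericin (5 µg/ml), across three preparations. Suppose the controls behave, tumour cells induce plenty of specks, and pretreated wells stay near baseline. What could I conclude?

The first thing to weigh is whether cytochalasin D could block speck assembly itself. At 10 µM it stops phagocytosis within minutes, but it is reversible. Washing should dilute it roughly a hundredfold or more, to 0.1 µM or less, and actin recovers within about an hour, leaving some ten hours for a process that takes minutes once triggered. ASC also polymerises through its own domains, and cytochalasin generally spares responses to soluble triggers such as nigericin. A lasting, near-complete direct block is therefore unlikely.

Reversibility could instead allow late engulfment, but the wash removes most uneaten targets, and any escape would add specks. Your near-baseline result would show that little occurred. The wash does limit the claim to a one-hour encounter, since prolonged exposure to uneaten, disintegrating cells goes untested.

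You could reasonably conclude that speck formation under these conditions requires actin-dependent uptake of the apoptotic cells, and that brief contact alone is insufficient. Keep the drug present during the co-culture hour and confirm reduced uptake with labelled MOC2 cells. Adding cytochalasin-pretreated wells to your LPS plus nigericin control would cheaply confirm that assembly remains intact.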